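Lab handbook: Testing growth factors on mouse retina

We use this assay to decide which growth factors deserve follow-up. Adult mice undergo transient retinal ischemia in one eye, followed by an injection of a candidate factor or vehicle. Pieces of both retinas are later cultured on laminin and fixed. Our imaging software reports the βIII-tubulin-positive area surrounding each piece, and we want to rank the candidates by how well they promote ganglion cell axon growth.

1. Add GFAP to the βIII-tubulin and nuclear stains, and accept only GFAP-negative fibers as axons. Ischemia brings more Müller cells and astrocytes out of the tissue, and some express βIII-tubulin. A factor that merely encourages their migration could therefore top a ranking based on area.

2. Use equally sized pieces and photograph the entire rim, so that neither size nor field selection favors a candidate.

3. Look for thin, continuous fibers. Reject both star-shaped glia and long glial processes anchored in the tissue. Those processes often show no nucleus, so shape and nuclear staining cannot replace GFAP.

4. Inspect overlaps in confocal sections. Axons often travel along glia, and erasing all GFAP-positive pixels would erase them too.

5. With treatment labels hidden, count axons crossing a line 200 µm from the rim. Check GFAP at every crossing, because glia may reach that far. This count is the basis for ranking.

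6. Divide the GFAP-positive area outside each piece by the area of the piece, and tally double-positive cells separately. This records effects on glia without crediting them to axons.

7. Average about five to eight attached pieces per retina, since growth is highly variable. Compare the two eyes of each mouse, then compare those differences between factor and vehicle groups.

8. Recheck earlier area rankings by dividing the signal into axonal, glial, and ambiguous portions. A convincing axonal gain holds with and without the ambiguous portion and agrees with the counts. If slides cannot be restained, count clearly traceable fibers provisionally and state that the area may represent axons, glia, or both.

The supporting evidence is limited and comes from rats, so estimate the glial share in your own mouse images. Area is acceptable if that share is negligible in every group. A successful candidate still needs testing for regeneration in vivo.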